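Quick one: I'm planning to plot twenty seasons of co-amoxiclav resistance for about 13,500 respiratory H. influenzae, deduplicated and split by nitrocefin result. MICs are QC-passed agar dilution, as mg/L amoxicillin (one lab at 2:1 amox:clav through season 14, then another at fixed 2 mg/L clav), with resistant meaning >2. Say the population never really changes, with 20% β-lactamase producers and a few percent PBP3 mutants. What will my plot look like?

If this plot were to mislead despite passing QC, the likeliest form would be a step at season 15, when both the clavulanate format and the laboratory change.

Classification depends only on growth at 2 mg/L amoxicillin. That plate contains 1 mg/L clavulanate in the earlier format and 2 mg/L in the later one. A false fall in resistance would therefore require many producers that are inadequately inhibited at 1 mg/L but controlled at 2. However, the TEM-1 and ROB-1 enzymes of H. influenzae are very sensitive to clavulanate, and its outer membrane is highly permeable, so 1 mg/L is generally ample. The large format effect familiar from E. coli should not carry over. Clavulanate also does little at either concentration against PBP3-mediated resistance.

The other candidate is a small laboratory offset, which QC ranges spanning several dilutions can hide. Ordinary isolates, with MICs of roughly 0.25–1 mg/L, would need at least a fourfold shift to become resistant. PBP3 mutants lie near the breakpoint and could cross with less, but they make up only a few percent, and nothing given indicates an offset.

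The plot should show two low, essentially flat lines, at roughly zero to a few percent resistant, with no substantial step at season 15. Resistance in both groups will mostly reflect the PBP3 mutants whose MICs exceed 2 mg/L. With about 135 producers and 540 non-producers per season, the nitrocefin-positive line will be more jagged, since each isolate moves it by about 0.7 percentage points.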